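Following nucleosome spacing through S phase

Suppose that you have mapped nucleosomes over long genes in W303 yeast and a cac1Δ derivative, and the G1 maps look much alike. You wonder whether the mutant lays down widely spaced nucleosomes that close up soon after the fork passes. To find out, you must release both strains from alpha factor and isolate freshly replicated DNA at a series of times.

A fair comparison needs a label that both strains tolerate. Release into 50 μM EdU suits wild type, but qualitative evidence indicates that it can provoke checkpoint activation and severe replication delay in cac1Δ. Flow cytometry with and without EdU will reveal such a delay.

Mark both strains by mass instead. Make their DNA fully heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, transfer them to light medium while arrested, and release without EdU. After MNase digestion, band the purified DNA in CsCl. Sequence the replicated, heavy-light fragments and compare their spacing with the unreplicated, heavy-heavy fragments.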